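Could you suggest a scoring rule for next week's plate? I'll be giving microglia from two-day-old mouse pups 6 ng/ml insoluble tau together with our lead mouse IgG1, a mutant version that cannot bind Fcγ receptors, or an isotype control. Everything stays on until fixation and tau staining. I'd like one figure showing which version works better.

Plot net lowering of tau staining, 1 − (antibody ÷ isotype), for each cell preparation. These cells degrade tau as they take it in, and active IgG1 antibodies leave them dimmer. Your mutant could reach about twice control, an effect established for a single antibody, so a brightness score could crown the disabled version. Confirm the direction by running the lead with and without about 3 µg/ml anti-CD16/CD32, given 1.5 hours ahead and again with the complexes. If blocking brightens those wells, count the version with more lowering as the better one.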